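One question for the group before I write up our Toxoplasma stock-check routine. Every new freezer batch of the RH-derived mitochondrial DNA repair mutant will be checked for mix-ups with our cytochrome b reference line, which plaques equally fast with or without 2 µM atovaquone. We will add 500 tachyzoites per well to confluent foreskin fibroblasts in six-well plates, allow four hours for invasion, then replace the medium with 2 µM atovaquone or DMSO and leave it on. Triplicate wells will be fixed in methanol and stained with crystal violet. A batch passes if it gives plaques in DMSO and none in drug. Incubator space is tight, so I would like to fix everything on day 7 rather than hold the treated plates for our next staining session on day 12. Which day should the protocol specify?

A plaque is a hole in the monolayer left by repeated rounds of lysis. It tells me that something grew in the well, but not whether it was the reference line, so I need the day that best separates that line from anything else able to grow in drug.

Could day 7 miss a mix-up? RH-derived parasites normally make clear plaques within a week, and the reference line is stated to plaque just as fast in atovaquone. There is no drug-induced lag to wait out. A minority contaminant would form its own plaques on that same schedule, and if it were too rare to land in the three treated wells, five more days would not put it there. The repair mutant might grow slowly, but that would show in the DMSO wells and could not produce a false pass, since passing requires plaques there. Holding only the treated plates would not help with that anyway.

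What could appear by day 12, then? Atovaquone can suppress parasites without promptly killing them, so slow residual growth might eventually leave small clearings. The drug also targets mitochondrially encoded cytochrome b, and a mitochondrial DNA repair defect could make new resistant variants more likely. With only 500 parasites per well I would not predict that, but extra time under selection gives any such variant a chance to form a plaque that looks just like contamination. An aging monolayer can also develop gaps. The longer incubation therefore adds ways to reject a correct batch while adding essentially no sensitivity to the line I am looking for.

I would specify day 7, with treated and DMSO wells fixed together, and I am confident in that choice.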